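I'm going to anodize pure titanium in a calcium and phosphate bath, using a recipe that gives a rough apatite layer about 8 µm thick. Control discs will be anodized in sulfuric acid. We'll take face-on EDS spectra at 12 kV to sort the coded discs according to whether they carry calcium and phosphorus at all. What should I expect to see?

You'll be looking down on an irregular, layered surface, which can distort the relative strengths of elemental signals. With coatings like yours, Ca/P can come out as much as about 0.5 above the cross-section value, possibly because of calcium-rich deposits or phosphorus X-rays lost in the roughness. That can spoil a ranking of recipes.

It only misleads, though, when the decision rests on the ratio, and yours rests on presence. A disc reading 2.1 and one reading 1.7 both plainly carry the two elements, and roughness can't create a calcium peak on a control.

Expect strong calcium and phosphorus peaks from the coated discs, and mainly titanium and oxygen, perhaps with some sulfur, from the controls. Take a few face-on spectra per disc and sort them as planned.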